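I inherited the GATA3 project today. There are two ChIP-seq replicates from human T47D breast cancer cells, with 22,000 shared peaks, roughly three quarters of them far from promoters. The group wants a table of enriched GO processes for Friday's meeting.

The usual first move is to label each peak with its closest gene. That misses enhancers reaching past their neighbors, and could hide processes like RNA metabolism. My next instinct is to trust only documented enhancer targets, but a missing catalog entry often just means nobody has detected the link. I would be deleting real binding and giving up the benefit of the links. So my rule is that every peak gets a gene.

Peaks within 5 kb of a start site get the closest one. Outside those windows, I'll merge DNase sites and CAGE enhancers from many cell types, leaving them at their native widths because padding to 1 kb tends to do harm. Overlapping peaks inherit all targets supported by direct ChIA-PET contacts or by CAGE or DNase correlation. Everything left goes to the closest start site.

Before running Poly-Enrich, which accounts for how much sequence each gene owns, I'll confirm that no peak is unassigned. On Friday I should explain that the gain will probably be modest with promoter peaks included.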